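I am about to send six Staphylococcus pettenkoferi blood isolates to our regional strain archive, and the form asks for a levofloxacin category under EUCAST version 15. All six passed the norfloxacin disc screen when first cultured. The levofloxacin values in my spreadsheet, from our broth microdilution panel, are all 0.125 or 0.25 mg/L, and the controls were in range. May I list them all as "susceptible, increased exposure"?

Yes, go ahead. Trouble arises in this species when levofloxacin is inferred from the norfloxacin disc alone. Its zones are usually around 36 mm, so a resistant isolate at 22–25 mm still passes the 17 mm cutoff, and such a zone calls for an MIC. Your values already come from broth microdilution of levofloxacin itself, so nothing depends on that inference. They fall above 0.001 and below 1 mg/L and agree with the screen. Enter all six as I, include the MICs, and send them without further testing.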